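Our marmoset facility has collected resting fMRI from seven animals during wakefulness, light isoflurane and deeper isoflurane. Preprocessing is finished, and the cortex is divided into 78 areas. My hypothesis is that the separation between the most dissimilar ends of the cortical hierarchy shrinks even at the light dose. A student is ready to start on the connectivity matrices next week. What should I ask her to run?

The conventional pipeline, diffusion embedding at 10% density with a normalized angle kernel, can leave real shrinkage undetected on an atlas this coarse. You might then wrongly conclude that light isoflurane preserves the hierarchy. One unproven explanation is that thresholding removes weak connections that change with dose, while the kernel evens out the remaining similarities.

Ask her to write down the design before looking at any dose contrast. It should cross two kernels, cosine and normalized angle, with three densities, 10%, 50% and 90%. BrainSpace asks for the fraction removed, so she should enter 0.9, 0.5 and 0.1. Cosine at 10% is a sensible main analysis. Either changing the kernel or keeping more connections may help, though doing both need not help further. She can hold alpha at 0.5 because adjusting it usually achieves little.

Next, she should count the connected components of each affinity graph. There must be just one. A sparse cosine graph that splits, or nearly splits, has eigenvalues approaching one, and λ/(1−λ) scaling then exaggerates its range. The remedy is a higher density throughout the dataset.

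From each embedding she should extract maximum minus minimum for gradients one and two. She should also sum the squared distances of all areas from their centroid in the first three gradients, as this dispersion can capture changes away from the main axis.

Finally, have her contrast each dose with wakefulness within animals, always using matching settings. The paper should show standardized effects for all six pipelines, whichever reach significance. Look for a consistent direction, and for reversal on waking if you can obtain those scans. This advice rests on limited macaque data without a direct test between pipelines, so these checks will show how well it carries over to marmosets.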